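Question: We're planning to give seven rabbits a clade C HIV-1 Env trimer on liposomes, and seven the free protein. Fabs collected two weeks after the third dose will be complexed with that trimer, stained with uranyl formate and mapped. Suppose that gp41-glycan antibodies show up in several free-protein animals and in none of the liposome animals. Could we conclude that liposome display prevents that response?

Best answer: Your argument moves from "not seen on this target" to "not present in this mixture". When many kinds of binder are offered one target together, however, the visibility of each may depend on its companions. The subdominant ones are probably the first to drop out of the picture. Unanimous negatives offer little protection, since samples produced alike can share the same imbalance.

Your liposome rabbits might make gp41-glycan antibodies alongside much stronger strain-specific ones. Antibodies that break trimers apart might also hamper detection. Neither explanation is established, but either would have you reporting a lost response that is still there.

So you couldn't conclude that yet. The immunogen-matched trimer can miss antibodies, particularly against conserved gp41 sites, that the same Fab preparation shows on a related trimer. How often is unknown.

Find another stable, native-like clade C trimer that keeps the relevant glycan sites and binds your sera in ELISA. Map all fourteen rabbits on each trimer separately, with identical conditions and similar particle counts, and note any disassembly. Compare the groups probe by probe, and then with each animal's results merged. If the gap closes, it may have reflected detectability all along. If it persists, check it with competition or epitope-mutant binding assays, and write "not detected with these probes".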